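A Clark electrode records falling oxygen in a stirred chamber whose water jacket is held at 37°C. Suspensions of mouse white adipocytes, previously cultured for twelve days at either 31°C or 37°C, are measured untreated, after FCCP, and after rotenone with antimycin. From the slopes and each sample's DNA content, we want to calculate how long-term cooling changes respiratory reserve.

The jacket is six degrees warmer than one group's incubator. Each slope reflects both culture history and chamber temperature.

Subtract the inhibited slope and divide by DNA to obtain basal B and maximum M. Reserve is M − B, so its adapted-minus-control difference is ΔM − ΔB.

At either temperature, adapted B is roughly 2.5 times control, making ΔB positive. However, ΔM can be positive at 31°C yet zero at 37°C, leaving −ΔB, an apparent loss despite added capacity.

Therefore, measure both groups at both jacket temperatures and calculate each temperature's differences separately.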